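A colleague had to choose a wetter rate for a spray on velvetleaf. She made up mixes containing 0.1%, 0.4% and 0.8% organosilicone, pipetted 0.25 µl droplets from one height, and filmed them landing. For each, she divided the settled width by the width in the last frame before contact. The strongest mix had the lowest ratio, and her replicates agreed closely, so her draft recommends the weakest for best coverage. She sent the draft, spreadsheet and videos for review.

Dividing by the filmed width is standard, but it is only fair if the droplets contain nothing except liquid. Pipetting a surfactant mix can trap air, and stronger mixes seem more prone to it. A droplet that is half air scores about a fifth too low for its footprint, which can reverse a ranking. Close replicates offer no protection against a systematic error.

The recommendation should rest on wetted area, since volume and height were already matched. She should measure A at one time after settling, using πD²/4 if she has only side views, rank the mixes on it, and state the gain at each step. Any ratio should be √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3), here 0.782 mm.

She should also plot airborne width against concentration and look for bubbles in the videos. The evidence for this effect is qualitative and narrow, so her own frames must decide. Finally, she should repeat the ranking with bubble-free droplets, because bursting bubbles can enlarge a footprint. The weakest mix might still win, but her ratios cannot establish that.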